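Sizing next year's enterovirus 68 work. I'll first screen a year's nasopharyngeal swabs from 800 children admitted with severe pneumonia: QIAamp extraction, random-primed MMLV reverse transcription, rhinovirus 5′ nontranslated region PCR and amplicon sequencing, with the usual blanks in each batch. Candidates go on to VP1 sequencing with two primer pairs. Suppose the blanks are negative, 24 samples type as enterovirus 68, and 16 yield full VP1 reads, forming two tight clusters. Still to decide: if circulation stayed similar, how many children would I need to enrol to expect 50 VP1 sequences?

Following the virus from swab to sequence, I lose some RNA in extraction and reverse transcription, and then rely on a rhinovirus PCR. Those primers can amplify enterovirus 68 because the target region is conserved, though weak infections or those masked by a rhinovirus may be missed. Another third of the candidates drop out at VP1, probably through low load or primer mismatch. All these losses are already included in 16 sequences from 800 children, so they need no further correction if the methods stay the same.

Could the tight clusters be contamination? That would require repeated carryover that spared every blank and also supplied a separate VP1 target. Two locally circulating lineages are much likelier, and the VP1 reads confirm the typing of the samples I am counting.

My yield is therefore 16/800, or 2%, and I would enrol about 2,500 children to expect 50 full VP1 sequences, from about 75 positives. That assumes similar patients and seasonal coverage. It gives roughly even odds of reaching 50, so if that were a firm minimum I would plan for about 3,000, which gives about a 90% chance if the true yield is 2%.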